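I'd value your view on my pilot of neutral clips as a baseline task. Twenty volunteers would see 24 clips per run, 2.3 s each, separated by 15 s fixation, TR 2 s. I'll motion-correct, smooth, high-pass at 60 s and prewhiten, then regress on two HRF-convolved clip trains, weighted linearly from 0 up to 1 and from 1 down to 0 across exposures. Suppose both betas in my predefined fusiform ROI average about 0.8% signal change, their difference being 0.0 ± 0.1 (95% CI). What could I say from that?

Your two trains add up to a constant response per clip, so their betas estimate the start and end of a straight line across exposures. They share onsets, which makes me wonder about collinearity, but one weights early clips and the other late ones. Their correlation should be roughly 0.5 or less, and any lost precision is already reflected in your narrow interval. The trend also survives filtering, because it rides on responses recurring every 17 s or so.

You could therefore say that these clips evoke a fusiform response of about 0.8%, with any average linear habituation or sensitisation across a run limited to about 0.1 percentage points, an eighth of the response. That supports using them as a stable baseline there.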